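Plates containing diaminopimelate, a cell wall building block, keep E. coli alive after its genes for making that compound are deleted. With Vibrio natriegens, supplemented plates yield no such mutants. The cells are surrounded by what they need, but possibly cannot import it.

Similarly, a fat-soluble inhibitor may shut down a transporter in native-like lipids, yet need a far higher dose when the protein sits in short, saturated ones. It may have trouble entering that membrane to reach its binding pocket.

Both cases warn that adding a substance does not ensure its arrival.

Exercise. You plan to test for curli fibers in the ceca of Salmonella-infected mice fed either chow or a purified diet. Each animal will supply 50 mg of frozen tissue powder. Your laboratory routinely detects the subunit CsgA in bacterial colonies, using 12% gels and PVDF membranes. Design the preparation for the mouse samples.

Solution. A familiar assay is moving to material with more around the target, where poor delivery could pass for a lack of response. Formic acid, needed to break curli into subunits, matches the supplement and the inhibitor. Tissue debris may match the envelope and the bilayer, although shielding is unproven. Curli would be underestimated, and either diet could seem to abolish it.

You cannot exchange the surroundings as you can with artificial lipids, so treat repeatedly. The single round used for colonies can leave gut curli in the well, whereas three release monomer (15–17 kDa) and dimer. Boil the powder in SDS buffer and wash the pellet twice with water. Perform three rounds of 500 µL of fresh 90% formic acid, one hour at −80°C and 24 hours of lyophilization. Resuspend in sample buffer and load unboiled. Keep the wells during transfer, since signal confined there calls for further rounds.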